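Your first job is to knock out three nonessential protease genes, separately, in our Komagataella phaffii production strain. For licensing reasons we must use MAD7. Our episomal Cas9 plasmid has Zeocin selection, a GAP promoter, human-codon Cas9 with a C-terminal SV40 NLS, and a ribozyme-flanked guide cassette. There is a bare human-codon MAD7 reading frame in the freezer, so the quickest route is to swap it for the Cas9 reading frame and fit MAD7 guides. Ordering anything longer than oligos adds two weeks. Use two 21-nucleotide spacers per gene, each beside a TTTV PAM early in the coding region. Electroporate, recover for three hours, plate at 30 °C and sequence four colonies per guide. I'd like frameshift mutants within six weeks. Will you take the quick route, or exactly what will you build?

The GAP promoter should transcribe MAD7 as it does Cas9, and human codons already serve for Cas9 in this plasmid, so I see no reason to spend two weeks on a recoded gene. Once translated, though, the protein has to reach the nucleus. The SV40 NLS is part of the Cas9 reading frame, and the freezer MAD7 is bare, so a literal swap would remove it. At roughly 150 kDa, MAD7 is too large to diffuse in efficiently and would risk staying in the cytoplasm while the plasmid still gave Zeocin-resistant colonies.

A signal that worked poorly on MAD7 would be just as invisible on those plates, so the choice deserves attention before I copy it into six plasmids. Changing it now costs a few oligos, while changing it after sequencing costs another round of cloning and transformation.

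On general principles I would still have expected SV40 to serve. It took experimental testing of MAD7 in K. phaffii to learn otherwise, because no feature of the design gives warning. With C-terminal SV40, editing tends to stay at a few percent, too low for eight colonies per gene. With the signal from the yeast's Set7 protein it is often more than ten times higher. Why is unsettled, and the advantage is not established across loci and promoters.

I will therefore fuse one oligo-encoded Set7 NLS to the C terminus of the freezer MAD7 and clone it behind GAP. All six guides need the MAD7 repeat before the spacer in place of the Cas9 scaffold, with a matching hammerhead arm. I will use your transformation conditions and sequence four colonies per guide, which will give an early indication of whether editing is adequate here, and keep spare transformants for weak guides or in-frame repairs. That gives us a reasonable prospect of frameshifts within six weeks.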